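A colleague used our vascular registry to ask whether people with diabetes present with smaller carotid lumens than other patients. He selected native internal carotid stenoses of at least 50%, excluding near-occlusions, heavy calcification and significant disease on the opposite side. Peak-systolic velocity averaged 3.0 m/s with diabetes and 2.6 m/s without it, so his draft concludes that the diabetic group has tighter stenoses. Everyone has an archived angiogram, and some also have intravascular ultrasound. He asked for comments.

The conclusion has to wait until he has measured lesion length. Beyond roughly 7 mm, longer carotid stenoses tend to show higher velocities for the same area, although viscous resistance would suggest the reverse. A 5 mm² lumen predicts about 2.6 m/s in a 9 mm lesion and 3.0 m/s in a 16 mm lesion. Longer plaques in one group could therefore account for his whole difference, and adding patients would not remove that bias.

I would revise the analysis as follows.

1. On each angiogram, measure the full length of the narrowing, L, in millimetres. Use a diastolic frame in the projection where it appears longest.

2. Retrieve the highest peak-systolic velocity (PSV) and end-diastolic velocity (EDV) in m/s. Estimate area in mm² twice, as A = 0.31 × L/(PSV − 2.02) and A = 0.12 × L/(EDV − 0.63). Remeasure when the answers differ markedly.

3. Use these equations only above 2.02 and 0.63 m/s respectively, and distrust values near those limits. Expect to lose a quarter or more of the lesions, and report the losses by group. Discard areas larger than the normal distal lumen.

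4. Flag lesions under about 7 mm, where no length effect is evident.

5. In patients with intravascular ultrasound areas, refit velocity against L/A and retest that cutoff. Keep the angiographic lengths, because the probe slides with each heartbeat. Do not fill in missing areas by assuming a circle from angiographic diameter, which can nearly halve them.

6. On patients left out of the fit, confirm that the model beats velocity alone and that its errors no longer trend with length. This matters because findings differ between laboratories.

He can then compare both length and estimated area between groups, describing the areas as rough.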